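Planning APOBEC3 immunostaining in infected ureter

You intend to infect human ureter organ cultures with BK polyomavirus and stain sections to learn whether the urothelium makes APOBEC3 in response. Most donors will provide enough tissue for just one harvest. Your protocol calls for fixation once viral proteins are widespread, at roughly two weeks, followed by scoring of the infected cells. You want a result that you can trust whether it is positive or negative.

Fix at about day 21. At day 14, large T antigen and VP1 are already widespread, but APOBEC3 is almost undetectable, so a successful infection can give a misleading negative. The extra week gives far more signal and still leaves plenty of infected cells.

Widen the scoring as well. The signal surrounds late-stage cells that are being extruded, and lies mostly in neighbours without viral proteins. Counting only infected cells misses most responders even on the right day.

1. Check the timing before you commit scarce tissue, since three weeks may not be the best interval for your cultures. Fix infected and mock pieces from a single donor on days 14 and 21.

2. Co-label APOBEC3 with VP1 or large T antigen. Stain all the pieces together, and include a sample known to contain APOBEC3. If that control is blank, repair the stain before interpreting anything else.

3. Assess the stage of infection. Nuclear inclusions, dissolving nuclei and VP1-positive cells leaving the surface are reasonable guides to late foci. Look for them in each piece, as some organ cultures show no extrusion.

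4. At each focus, score the antigen-positive cells and the antigen-negative cells around them. Record the two groups separately, and apply the same threshold to mock urothelium.

5. If you find viral proteins but neither extrusion nor APOBEC3, try a longer culture next, which may bring out the response. Do not report APOBEC3 as absent until you have inspected the surroundings of late foci.

6. Compare the day 21 extrusion sites with both the day 14 tissue and the mock tissue. If their APOBEC3 staining exceeds both, schedule the remaining donors for day 21 and score the neighbours in every section.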